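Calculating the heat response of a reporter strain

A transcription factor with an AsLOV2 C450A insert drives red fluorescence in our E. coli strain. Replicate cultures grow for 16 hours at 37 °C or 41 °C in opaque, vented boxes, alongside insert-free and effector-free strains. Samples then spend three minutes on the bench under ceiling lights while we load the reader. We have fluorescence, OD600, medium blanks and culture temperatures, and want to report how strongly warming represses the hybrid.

Calculate the ordinary ratio of output at 37 °C to output at 41 °C, and report it as thermal repression if the controls behave. C450A hybrids can be switched off by hours of continuous blue light, which would lower the active baseline. These cultures grew in opaque boxes, so that exposure never occurred. Three minutes on the bench should have little effect on the domain or on reporter protein accumulated overnight.

1. Confirm that the recorded culture temperatures match the intended values. A few degrees can change the activity of these hybrids considerably.
2. Subtract the medium blanks from fluorescence and OD600, because the medium contributes to both readings.
3. Divide each culture's corrected fluorescence by its corrected OD600. Growth may differ between temperatures, and a thinner culture would otherwise look repressed.
4. Average the replicates and calculate fold repression as the normalized 37 °C value divided by the normalized 41 °C value. A ratio above one means that output falls on warming.
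5. Calculate the same ratio for the insert-free strain. Its output should stay high at both temperatures. If it falls substantially, some of the hybrid's decline may reflect general effects of heat on the transcription factor, reporter or cells.
6. Compare the warm hybrid cultures with the effector-free strain, which defines background. A strongly switched hybrid approaches this level. If the two are indistinguishable, say so, because background then limits the ratio you can measure.
7. Report the ratio with the variation among replicates, both control results and the incubation conditions. Mention the boxes so that others can reproduce the assay.

These data need no correction for illumination, and there is no reason to repeat the plate loading under a safelight.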